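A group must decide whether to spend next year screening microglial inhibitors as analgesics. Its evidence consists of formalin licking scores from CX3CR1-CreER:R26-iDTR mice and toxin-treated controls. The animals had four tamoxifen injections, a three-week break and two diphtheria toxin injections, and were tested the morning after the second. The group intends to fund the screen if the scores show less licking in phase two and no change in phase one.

**1. Would that pattern justify targeting microglia?**

It would not be enough. Despite the break, the toxin also kills dorsal root ganglion macrophages, which can promote pain. Next-morning scores probably mix both losses, and removing macrophages alone can give the same pattern. The screen could therefore pursue the wrong cell.

**2. Which experiment should guide the spending?**

The group should repeat the test, giving formalin and scoring it three days after the last toxin injection. Ganglion macrophages return faster, reaching control numbers while spinal microglia are still mostly missing. The old scores cannot be corrected because the size of the bias is unknown.

**3. What must be checked before committing?**

The timing has thin support, so the group should pilot it and then stain the tested mice, using Iba1 for spinal cord and ganglia and F4/80 for paw skin. Density divided by control density should be low in cord and near one in the other two. Even then, brain microglia are also lost, and the returning macrophages may not work normally.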